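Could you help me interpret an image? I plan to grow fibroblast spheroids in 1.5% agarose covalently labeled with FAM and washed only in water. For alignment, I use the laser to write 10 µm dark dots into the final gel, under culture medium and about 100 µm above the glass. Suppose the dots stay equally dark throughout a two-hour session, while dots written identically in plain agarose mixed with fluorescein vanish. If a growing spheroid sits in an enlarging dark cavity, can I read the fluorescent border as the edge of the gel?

The usual approach is to wash in water and take fluorescence as a map of the agarose, and its flaw is that washing alone doesn't show that the dye stays put. FAM-labeled agarose can hold unbound dye after weeks in occasionally changed water, even when the wash looks clean. That matters whenever mobile fluorescence could be mistaken for gel.

Your alignment dots settle the question. They amount to a test of fluorescence recovery after photobleaching, done in the final gel and the working medium. Mobile dye would move into the dots and brighten them. Yours stay dark, and the fluorescein gel shows that your settings can detect recovery. This doesn't prove a covalent bond, but immobility is all you need to locate a border.

There is therefore no reason to spend three days purifying this batch with DMSO and acetone. Keep your water wash, and look at the dots whenever you make a new batch. Align the images, trace the fluorescent border as usual, and report it as the edge of the gel.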